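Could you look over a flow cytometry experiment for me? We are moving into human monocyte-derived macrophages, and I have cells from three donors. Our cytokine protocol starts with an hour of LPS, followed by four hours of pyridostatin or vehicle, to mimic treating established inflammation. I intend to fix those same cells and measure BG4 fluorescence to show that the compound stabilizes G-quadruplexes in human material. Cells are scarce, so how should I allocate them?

Give first priority to two unstimulated samples per donor, one with vehicle and one with pyridostatin. In mouse macrophages, prior LPS can prevent the BG4 rise, and adding both agents together can remove it despite strong cytokine inhibition. Flow cytometry is vulnerable just as microscopy is, so your planned samples might look identical even with a working compound.

Here is the plan I would follow.

1. Settle on a concentration that leaves LPS-exposed cells healthy.
2. Apply it, or vehicle, to resting cells for four hours.
3. Stain the pair together and gate on intact single cells.
4. For each donor, divide treated mean fluorescence by vehicle mean fluorescence. An increase in all three supports stabilization, though it would not explain any cytokine effect.
5. Spend the remaining cells on your LPS pair. Whether human macrophages share this behavior is uncertain, and these samples will test it.

Should you need a raised signal after activation, try four hours of compound before LPS, with matching vehicle and cytokine samples. That schedule would model prevention of inflammation.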